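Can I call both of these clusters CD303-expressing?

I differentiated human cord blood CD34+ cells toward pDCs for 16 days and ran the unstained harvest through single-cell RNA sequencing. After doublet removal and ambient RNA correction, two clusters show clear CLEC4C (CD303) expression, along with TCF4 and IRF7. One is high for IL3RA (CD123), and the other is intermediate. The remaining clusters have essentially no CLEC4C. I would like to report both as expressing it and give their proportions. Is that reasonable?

Yes, report both as expressing CLEC4C.

There is a similar-looking result that deserves suspicion. When these cultures are stained for cytometry, CD123-intermediate cells can appear CD303-positive because they hold on to the antibody nonspecifically, probably via the Fc receptor CD64. That signal can outlast a conventional Fc block and goes undetected by a fluorescence-minus-one control. The remedy there is human IgG combined with a commercial Fc blocker.

Your cells were unstained, however, and your measurement is a transcript count. Antibody binding cannot have produced it, so a blocking experiment would add nothing. In fact, CLEC4C mRNA is what people check to settle doubtful staining.

Carry on with ordinary annotation. Show CLEC4C, IL3RA, TCF4 and IRF7 on a dot plot, and inspect each cluster's other markers before assigning a cell type name. For proportions, divide the cells in each cluster by all cells passing quality control, separately for each sample. Keep the IL3RA-high and IL3RA-intermediate clusters as separate rows, and say in the legend that expression refers to RNA.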